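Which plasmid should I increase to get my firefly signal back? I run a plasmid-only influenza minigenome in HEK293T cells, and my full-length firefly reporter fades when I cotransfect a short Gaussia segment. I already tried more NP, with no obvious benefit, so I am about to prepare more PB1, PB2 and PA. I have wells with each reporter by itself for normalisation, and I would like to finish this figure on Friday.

Scale up NP and all three polymerase plasmids together, balancing total DNA with empty vector. NP that is adequate now may not be once polymerase rises. Polymerase by itself can lower both signals, firefly most, while your normalised ratio misleadingly improves. For the figure, plot raw cotransfected firefly relative to baseline beside that ratio, and call it rescue only if the raw signal goes up. This pattern is not established across systems, so run baseline, NP-only and polymerase-only conditions alongside, in replicate and each with its single-reporter wells.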